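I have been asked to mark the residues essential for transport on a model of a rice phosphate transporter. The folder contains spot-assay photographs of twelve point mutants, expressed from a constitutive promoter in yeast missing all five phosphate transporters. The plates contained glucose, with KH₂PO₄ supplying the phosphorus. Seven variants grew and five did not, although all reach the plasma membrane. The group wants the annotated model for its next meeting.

A blank spot on these plates means only that uptake fell short of what a cell needs to grow. Some of my five blanks could retain partial activity, and I would wrongly label those residues essential. I need to retest them with 1 mM glycerol-3-phosphate (G3P) covering basal needs, so that a little inorganic phosphate (Pi) uptake can show as extra growth.

First I'll pour paired plates, with and without G3P, at 0, 0.1, 1 and 10 mM KH₂PO₄, making up potassium with KCl. My base is phosphate-free yeast nitrogen base, ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose, pH 5.8. I'll filter the G3P into cooled medium and omit galactose in case the PHO84 rescue plasmid is present.

Every plate needs the mutant host with empty vector, the same host with the unaltered transporter, and wild-type yeast with empty vector. I'll raise everything under selection with 1 mM G3P to OD₆₀₀ 1, wash, and withhold phosphorus for four hours. Then I'll spot 5 µL of tenfold dilutions from OD₆₀₀ 0.5. At 28°C, the supplemented set gets about three days and the other up to six.

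The empty vector will grow on G3P too, so I must look for growth beyond its row, where my controls separate best. If a variant pulls ahead only with both G3P and Pi, I'll mark it as probably impaired but active. An equal lead at zero Pi doesn't establish transport. Only variants with no lead in either series get marked as possibly essential.

I'll check those calls in biological triplicate in liquid with 1 mM G3P plus 1 mM Pi, following growth for about 28 hours and measuring phosphorus per dry mass in washed cells at OD₆₀₀ 1. Active variants should beat the vector on both.

This approach has been tried on few proteins, without tuning the dose, so my model stays provisional until we measure radiolabeled Pi uptake.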